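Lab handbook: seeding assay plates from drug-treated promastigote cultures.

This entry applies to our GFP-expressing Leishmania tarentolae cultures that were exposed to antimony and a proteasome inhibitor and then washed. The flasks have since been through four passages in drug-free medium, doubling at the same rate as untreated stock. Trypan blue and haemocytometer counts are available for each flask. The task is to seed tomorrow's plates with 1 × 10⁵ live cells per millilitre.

Dye-exclusion counts arise because intact membranes keep the stain out, while damaged cells take it up. Such counts can mislead just after drug washout, when arrested cells may look intact but be unable to divide, and recovery must then be measured by regrowth. These cultures have already grown normally through four passages. Any permanently arrested cells have been diluted away, so the ordinary count is appropriate and no recovery pilot is needed.

1. Use a log-phase flask and mix it gently, because settled or clumped cells give uneven samples.
2. Take a fresh count on the day of seeding, since the cells are multiplying. Mix the sample 1:1 with 0.4% trypan blue and read it within five minutes, as longer exposure harms cells.
3. Multiply the mean number of unstained cells per large square by 2 × 10⁴. This accounts for dilution and chamber volume, giving live cells per millilitre.
4. Divide 1 × 10⁵ by that concentration and multiply by the final volume. Make this amount of culture up with medium, so that every well starts at the target density.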